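A device maker would naturally assume that a deep, cleanly molded microchannel will carry plenty of fluid. In a water-softening polymer and cellulose composite, however, soaking and heat sealing remove much of that depth. Generally, inspection before a difficult final step overstates what will work afterwards.

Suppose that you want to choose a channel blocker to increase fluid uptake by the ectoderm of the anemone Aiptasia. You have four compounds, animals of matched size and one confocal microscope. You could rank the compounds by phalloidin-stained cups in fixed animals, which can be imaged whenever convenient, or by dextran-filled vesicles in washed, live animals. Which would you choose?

The parts match as follows.

- The open channel corresponds to the actin cup.
- Sealing corresponds to cup closure.
- Delivered flow corresponds to retained dextran.

A compound that stalls closure could accumulate cups and win the first ranking while adding no uptake. The match stops at the repair: heat-pressing on the mold protects the channels, but it suggests no treatment for cups.

Choose the dextran ranking. In intact Hydra, 50 µM gadolinium chloride markedly increases cups, yet filled macropinosomes show no detectable rise after a 20-minute pulse. Whether Aiptasia behaves similarly needs testing. Pulse treated and control animals side by side, wash, and count over equal areas in at least three preparations of about ten animals per condition. Use a pH-insensitive dextran so that poor acidification cannot hide vesicles. Until a compound raises that count, plan on the control yield.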